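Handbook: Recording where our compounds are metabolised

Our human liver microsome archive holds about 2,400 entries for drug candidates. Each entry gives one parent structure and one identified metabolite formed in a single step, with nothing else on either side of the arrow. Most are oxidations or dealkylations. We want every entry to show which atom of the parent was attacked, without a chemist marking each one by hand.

1. Align parent and metabolite by maximum common substructure (MCS), then mark atoms with changed bonding. Mapper choice matters: on unbalanced entries, expect RXNMapper to get nearly one fewer label in five exactly right. LocalMapper does about as well as MCS.
2. Inspect newly added groups. Their atoms have no recorded source, so RXNMapper can borrow an existing oxygen and invent bond changes. This is the probable cause of its errors.
3. Score exact and partial matches separately against hand labels. The evidence for this ranking is narrow, and accepting any overlap hides spurious sites.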